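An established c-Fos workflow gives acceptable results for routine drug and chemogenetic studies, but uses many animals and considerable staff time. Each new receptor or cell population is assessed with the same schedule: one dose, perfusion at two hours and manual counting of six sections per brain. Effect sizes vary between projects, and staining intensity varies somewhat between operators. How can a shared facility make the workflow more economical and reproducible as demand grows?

I would replace the fixed schedule with a small pilot for each new target, and automate the counting. Some of the variation in effect size probably reflects how well Fos at two hours suits each receptor.

Choose the readout by mechanism. Fos at 90 to 120 minutes usually suits Gq activation, and Gi is best tested as suppression of an evoked response. Gs induces Fos in some cells, but in AgRP neurons it can raise pCREB without detectable Fos, so try both markers for new Gs targets, at 15 to 30 minutes and two hours. Pilot two time points with about three animals each, plus vehicle, at a dose with a known physiological effect. Size the main study on the smallest effect that matters, using variance for that marker from your archive or pilot. Borrowing a Gq Fos effect size can leave a Gs study badly underpowered.

Standardise fixation, antibody lots and incubation times, balance groups across batches, and include sections from a banked positive brain in every run. These reveal operator drift before it spoils a study.

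Use fixed imaging settings and QuPath or Cellpose, validated against blinded manual counts, and report the percentage of target cells positive per animal. Reanalysing old data will show whether three or four matched sections perform as well as six.

To save animals, collect brains at the end of behavioural studies and bank spare series in cryoprotectant. For repeated dose testing in one population, photometry can be cheaper overall. Automate first, since existing images let you validate that immediately.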